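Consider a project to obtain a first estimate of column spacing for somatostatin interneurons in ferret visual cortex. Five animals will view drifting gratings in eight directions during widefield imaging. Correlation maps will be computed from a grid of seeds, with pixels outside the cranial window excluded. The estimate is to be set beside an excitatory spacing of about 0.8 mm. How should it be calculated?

The request assumes a period in a population whose periodicity is unknown. Any method that ranks candidate periods will put one first, even when all describe the data badly. If something common to the samples, such as their cropping, decides the ranking, replicates will also agree.

Here the natural method is a wavelet search, and the common element is the window. Should these cells be broadly coactive, the fit will probably respond to the window's margin and favour long wavelengths. The interneurons would be credited with wider columns than their excitatory neighbours.

Because wavelets can give a credible, consistent spacing for a map without columns, the calculation needs two passes. After inspecting broadly filtered maps for repeating patches, fit Morlet wavelets (k = 7, 24 orientations) over 0.5–1 mm and average within each animal. Repeat with that animal's window filled by a constant. If the software subtracts the mean, substitute a smooth, nonperiodic decay with matched noise. Report both wavelengths, a paired test and the confidence interval of the difference. Proceed to the excitatory comparison only when both cell types show patches and separate from their own nulls.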